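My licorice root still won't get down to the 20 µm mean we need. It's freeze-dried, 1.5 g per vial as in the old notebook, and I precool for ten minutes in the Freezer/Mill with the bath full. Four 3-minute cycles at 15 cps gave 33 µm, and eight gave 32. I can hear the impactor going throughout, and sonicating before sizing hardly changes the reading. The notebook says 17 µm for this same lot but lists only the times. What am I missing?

My best bet is the impact rate, which the notebook leaves out. Try 10 cps, since dried root can grind finer at an intermediate rate than at the maximum. The reason isn't certain, but at 15 the impactor may reverse before completing its stroke through the powder, so you can hear it moving even though it isn't hitting hard. Your plateau suggests that more time at 15 won't help, and the sonication result argues against loose agglomerates.

Run fresh 1.5 g portions at 10 and 15 cps for four 3-minute cycles, with the same precooling and 2-minute rests, and size them together. If 10 is finer but still short, try 8 and 12, because the best rate can be narrow and may shift with the material, load and vial. Then try 4-minute cycles at whichever rate wins, and confirm with a fresh load.

The next suspect is the measurement. Licorice swells in water, and the old 17 µm could have been a median or a surface-weighted mean, both usually smaller than the volume mean. Before grinding, remeasure your existing powder dry or in isopropanol and compare those statistics. If any of the old powder survives, that's the quickest test: a reading near 32 µm means the difference is in the sizing.

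Otherwise, check whether the earlier work used a different vial size or impactor, try 0.75 g to reduce cushioning, and redry the root if it has been stored open.

If it still stalls, look for long fibers under a microscope. You can sieve at about 38 µm, regrind the oversize and recombine everything to preserve the composition, or send it for jet milling.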